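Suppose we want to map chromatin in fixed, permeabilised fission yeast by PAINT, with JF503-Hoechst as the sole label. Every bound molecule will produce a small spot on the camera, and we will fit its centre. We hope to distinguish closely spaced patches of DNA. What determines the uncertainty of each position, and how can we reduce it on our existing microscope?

A spot of width s containing N photons has a centre uncertain by roughly σ = s/√N, assuming that photon counting noise dominates. A probe yielding r detected photons per unit time for a time t gives N = rt, so σ ≈ s/√(rt).

Choosing PBS because binding already supplies the blinking overlooks r. With spot width and duration unchanged, σ(new)/σ(PBS) ≈ √[r(PBS)/r(new)], so a brighter buffer improves precision.

In fixed E. coli, Tris with cysteamine (MEA) raises this probe's brightness, leaves durations similar and lowers uncertainty by about a third. The algebra does not say whether pH, salt, Tris or MEA is responsible, and carrying the gain over to yeast is an assumption that needs checking.

We therefore make fresh 100 mM Tris, 100 mM MEA and 10 mM NaCl, adjusted finally to pH 8.0. We image the same cells in it and in PBS at identical settings, varying the order and washing at least three times between them. We compare photons per frame, event durations and nearest-neighbour precision before merging, and adopt the complete recipe if the gain carries over.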